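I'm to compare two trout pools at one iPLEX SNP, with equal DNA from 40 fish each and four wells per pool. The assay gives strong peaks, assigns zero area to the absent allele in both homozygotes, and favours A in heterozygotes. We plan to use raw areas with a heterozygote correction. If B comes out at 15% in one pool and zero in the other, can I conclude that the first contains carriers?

I'd be treating a minor peak as proof of presence. That can mislead when an instrument credits signal to something that isn't there. Some iPLEX assays do, probably because of baseline noise, and their homozygotes drift inward. They call for subtracting each area's uncertainty and calibrating on all three genotype means.

But that drift needs an absent allele to receive some area, and here it receives none. Homozygotes already sit at 0 and 1, leaving only the unequal response to correct.

So I'll take k as the mean A/B area ratio in heterozygotes, calculate kB/(A + kB) from raw areas, and average the four wells. A consistent 15% would mean carriers, with roughly twelve B copies among the 80.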